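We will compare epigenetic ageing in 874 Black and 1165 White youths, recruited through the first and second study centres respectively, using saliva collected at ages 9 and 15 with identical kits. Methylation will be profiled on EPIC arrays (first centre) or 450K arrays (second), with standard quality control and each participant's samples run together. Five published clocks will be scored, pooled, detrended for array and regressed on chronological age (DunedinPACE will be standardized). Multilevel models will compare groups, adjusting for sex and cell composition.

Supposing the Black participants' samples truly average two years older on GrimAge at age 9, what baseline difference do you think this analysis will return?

I start by tracing who goes on which array. Every Black participant is measured on EPIC and every White participant on 450K, so group, centre and array are the same variable. The raw gap would be the true two years plus any platform or centre offset.

Detrending for array then removes the difference between the EPIC and 450K means. That is also the difference between the groups, so the biological gap goes with it. Identical kits and running each person's samples together cannot separate the two.

Could anything survive? If I detrend across both visits, the groups' overall means become equal, but different slopes could leave opposite gaps at 9 and 15. A gap growing from two years to three would appear as roughly minus half a year at baseline. Adjustment for cell composition could also leave a small difference, but would not restore the original.

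I therefore expect a baseline difference near zero, even though the truth is two years. Skipping detrending would simply leave it confounded with platform. I would run both groups on the same array with mixed plates, or rerun a bridging subset on both platforms to estimate the technical offset independently. Centre would still be confounded unless both sites recruit both groups.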